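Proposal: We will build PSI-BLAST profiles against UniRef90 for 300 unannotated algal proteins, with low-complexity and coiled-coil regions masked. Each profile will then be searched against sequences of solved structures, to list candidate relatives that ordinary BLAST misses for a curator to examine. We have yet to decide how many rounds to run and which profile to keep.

Review: Spurious matches to repetitive sequence would be the first concern, but your masking addresses that.

Iteration shifts a description away from one protein and towards its whole family. This is a drawback when the output must describe the query residue by residue. In secondary structure prediction, rounds 1 and 2 stacked can beat later profiles, probably because distant relatives differ locally, although results are mixed and people doing that job should check.

Your output is a list of distant relatives. A homolog with a shifted helix is still a successful find, and a family-wide profile is what makes it detectable. Use the conventional approach: run three rounds at an inclusion E-value of 0.001, keep the last profile, and search the solved structures with it.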